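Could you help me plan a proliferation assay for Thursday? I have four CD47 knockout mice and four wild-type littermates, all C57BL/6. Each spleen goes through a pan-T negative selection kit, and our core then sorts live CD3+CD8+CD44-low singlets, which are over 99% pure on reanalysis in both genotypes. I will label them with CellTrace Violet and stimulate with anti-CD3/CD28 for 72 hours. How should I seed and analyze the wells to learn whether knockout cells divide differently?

Most people would seed equal live counts and compare dye dilution, and that is the right plan for your cells.

It becomes unreliable when the product of a pan-T kit goes straight into culture. Depletion through CD49b, CD11b and B220 spares immature NK cells, which are more plentiful in CD47 knockout spleens and divide alongside stimulated T cells. Your sort, however, requires CD3 and CD8. Those NK cells fall outside that gate, and your reanalysis confirms purity in both genotypes. Equal counts will give you equal numbers of T cells, so proceed as follows.

1. Process knockout and wild-type spleens side by side, alternating genotypes on the sorter so that neither group waits longer.
2. Label every sample at the same cell density and dye concentration for the same time. Quench with serum-containing medium and wash.
3. Count live cells after the final wash, because losses during labeling vary between tubes.
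4. Seed the same number in each well, for example 50,000 in 200 microliters, with triplicate wells per mouse. Use the same batches of stimulating antibodies and medium throughout.
5. Include labeled, unstimulated cells from each mouse to locate the undivided peak, and unlabeled cells to show autofluorescence.
6. Harvest at 72 hours, stain for viability and CD8, and acquire all samples with the same settings.
7. Gate live CD8+ singlets and report the fraction with diluted dye, together with viability. If the peaks resolve well, also fit generations to obtain a division index.
8. Average the triplicates and compare genotypes with the mouse as the experimental unit, showing all four values per group.

You need no additional depletion or seeding correction. A reproducible difference can be read as a difference between the sorted CD8 T cells.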